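A hasty reader takes "highly pure CD66b-positive cells" to mean granulocytes, the white blood cells known for that marker. In sepsis, however, some monocytic cells carry it too. Magnetic beads capture both, and monocytic transcripts can be credited to granulocytes.

Cultured retina sets a similar trap. The area stained for βIII-tubulin is taken to measure nerve fiber regrowth, but after a loss of blood supply, more support cells crawl out, and some also stain. In both cases, one population's name is given to everything bearing its marker.

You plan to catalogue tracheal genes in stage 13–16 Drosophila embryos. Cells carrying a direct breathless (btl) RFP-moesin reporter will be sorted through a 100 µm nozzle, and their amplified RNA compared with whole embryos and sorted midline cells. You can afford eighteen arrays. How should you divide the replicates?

Before allocating anything, ask what is being replicated.

| | Blood | Retina | Embryo |
|---|---|---|---|
| Marker | CD66b | βIII-tubulin | btl |
| Target | Granulocytes | Nerve fibers | Trachea |
| Also included | Monocytic cells | Support cells | Midline, amnioserosa, lateral ectoderm, endoderm |

The analogy prompts the question, while the tissue list is a known fact about this reporter. Expect only about twofold enrichment of the tracheal marker trachealess. Extra replicates would make amnioserosa genes more convincingly significant, and the midline arrays would not remove them.

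Although good for imaging, btl alone cannot deliver a tracheal profile, so hold back the arrays. As in blood and retina, a second identifier may help: try two labels overlapping only in trachea, or another enhancer. Image whole embryos at high gain at each stage, then pilot several gates with qPCR for trachea, every other labelled tissue and unlabelled mesoderm. Divide the arrays evenly among your sample types once tracheal markers clearly lead. If enrichment stays modest, call the cells reporter-positive and save money for staining candidates.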